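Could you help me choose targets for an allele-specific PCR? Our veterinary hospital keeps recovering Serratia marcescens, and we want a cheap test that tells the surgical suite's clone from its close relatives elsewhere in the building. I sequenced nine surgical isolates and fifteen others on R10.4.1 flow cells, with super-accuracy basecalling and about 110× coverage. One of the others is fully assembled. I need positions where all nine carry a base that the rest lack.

Your ideal marker could be missing from a standard variant table. With `--haploid_precise`, Clair3 throws away whatever it judges heterozygous, including some well-supported SNPs. A marker discarded in all nine leaves no row to recheck, so you need another source of candidates.

Before ordering primers, align everything to your finished genome and call with both Clair3 and BCFtools. Filter them separately, starting around 0.8 allele frequency. Combine their positions and read the bases at each in all 24 isolates. Demand a clear majority in both read directions, otherwise recording N. Never assume an absent call means reference, or a shared allele may look specific.

For disputed markers, repeat Clair3 without the haploid flag, and accept a heterozygous call only with backing from BCFtools and the counts. Taking them wholesale would mostly add false targets. Retain normally covered, uniquely aligned repeats when defining the clone, although primers belong in unique sequence.

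This rescue has not been formally tested, and assembly sometimes beats mapping. Compare both with Illumina on several isolates, and examine doubtful clone members in polished assemblies.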